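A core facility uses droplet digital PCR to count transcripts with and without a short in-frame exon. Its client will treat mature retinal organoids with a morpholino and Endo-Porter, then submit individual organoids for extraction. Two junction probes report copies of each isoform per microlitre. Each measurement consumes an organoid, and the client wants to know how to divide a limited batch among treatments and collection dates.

The counts give the skipped fraction, S = skipped / (skipped + full-length). Let p(t) be the fraction of newly made transcripts that skip. With steady transcription and a shared decay rate k,

dS/dt = k[p(t) − S].

Thus S rises whenever p exceeds it. In dividing cells, growth dilutes the oligo, so p soon falls and S follows. In nondividing tissue, a stable morpholino can persist while slow penetration and endosomal escape keep raising p. S lags further behind as old RNA is replaced. An early count therefore underestimates what a dose can achieve. This mechanism is plausible but untested.

It follows that organoids are best spent on dates and repeat doses. Use about 10 µM, check toxicity, and compare one application with weekly applications, collecting weekly through day 28 alongside age-matched oligo controls. Provisionally expect S to approach one third, or exceed one half with repetition. Raise concentration last, since toxicity begins near 25 µM. If S is greatest on day 28, only later collections can locate its maximum.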